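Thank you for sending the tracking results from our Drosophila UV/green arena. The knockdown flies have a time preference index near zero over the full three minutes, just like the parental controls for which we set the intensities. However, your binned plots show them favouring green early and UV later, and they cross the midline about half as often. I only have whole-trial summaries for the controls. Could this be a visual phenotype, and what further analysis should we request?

It could be visual, but you can't yet say that the knockdowns' colour preference differs from the controls'. You set the intensities to make the controls average zero over three minutes, so they too may favour green early and UV later. Matching on time tends to dim whichever light holds animals longer until it loses the first choice. That may or may not be happening in your flies, which could also reverse as they adapt or settle after handling. The halved crossing rate, if measured against those controls, is firmer evidence of a difference, although it could simply reflect slower walking.

First request identical tracking of both parental controls from the original videos. Ask for preference in 15 to 20 second bins with confidence intervals, and a test of the genotype by time interaction that allows for repeated measurements. The replicate is the fly, or the arena run if they were tested in groups. If only summaries survive, record all three genotypes interleaved at the same settings, starting with 30 to 40 individuals or about ten groups each, matched for age, sex and dark adaptation.

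I'd also ask for individual traces, starting side, first choice, mean stay in each colour, walking speed, time immobile, crossings per distance walked and the probability of turning back at the midline from each side. Flies that rarely cross can make a chance starting bias look like an early preference.

If the controls reverse in the same way, the time course belongs to the assay. If the knockdowns walk less but make normal choices at the boundary, suspect a motor or arousal effect. Normal walking with altered turning or a different preference curve would make a visual explanation much stronger.

In that case, test each colour against darkness at several intensities, swap the lamp sides, and record electroretinograms to look at sensitivity and recovery. A normal recording would still leave downstream circuits in play. Confirm any effect with a second, independent knockdown line, and compare eye colour before you start, since different doses of mini-white can alter screening pigment and light sensitivity on their own.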